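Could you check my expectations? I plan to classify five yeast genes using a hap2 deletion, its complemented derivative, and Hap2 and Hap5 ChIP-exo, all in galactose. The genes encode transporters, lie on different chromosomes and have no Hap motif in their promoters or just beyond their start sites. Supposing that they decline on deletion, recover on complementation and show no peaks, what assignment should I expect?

A stray mutation in the deletion strain would be most people's first thought, but recovery on complementation would dispose of that.

Your two binding tests work alike, and such tests can agree by overlooking the same thing. Feed invoices and farmer interviews, for instance, can both miss drugs that veterinarians supply directly. With Hap2/3/5, ChIP can miss an occupied motif whichever subunit you pull down, so a direct target gets called indirect.

That mistake requires a recognition site for the complex to occupy unseen. Your promoters have none, and that evidence comes from sequence, which owes nothing to crosslinking or antibodies. With dependence but neither motif nor peak, report all five as likely indirect and proceed as planned.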